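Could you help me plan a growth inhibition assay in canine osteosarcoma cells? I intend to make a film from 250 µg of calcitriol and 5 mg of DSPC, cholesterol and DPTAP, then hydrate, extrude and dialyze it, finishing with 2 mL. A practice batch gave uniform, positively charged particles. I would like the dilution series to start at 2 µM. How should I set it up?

Start by swapping DSPC for unsaturated DOPC, unless rigidity matters to your question. Your present recipe is likely to keep about 2% of the calcitriol, as would an anionic version, whereas DOPC should keep about 60%. Both give similar sizes and zeta potentials, so your practice batch could be almost empty.

Estimate the stock in µM as 2.4 × micrograms added × fraction retained / final milliliters. Complete loading would imply 300 µM, but you should expect about 6 µM with DSPC or 180 µM with DOPC. Your top dose would thus occupy a third of the well with DSPC and about 1% with DOPC.

The evidence behind these estimates is slim, so check your own material. Measure drug and lipid by reversed-phase chromatography before extrusion and after dialysis. Percent loading is 100 × final drug concentration / initial drug concentration, corrected for volume change, and lipid recovery will show whether you also lost vesicles. Build each series from that batch's measured content, alongside free calcitriol and empty liposomes at equal lipid doses.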